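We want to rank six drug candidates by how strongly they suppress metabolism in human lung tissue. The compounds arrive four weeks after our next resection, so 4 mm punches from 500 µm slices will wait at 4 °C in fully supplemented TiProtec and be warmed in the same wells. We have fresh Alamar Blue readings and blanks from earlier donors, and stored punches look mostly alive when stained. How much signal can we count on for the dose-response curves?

Start from what produces the signal. A reading is background plus dye reduced by the tissue, so subtracting the blank isolates metabolism. Dividing by the same donor's fresh value then adjusts for starting activity:

Retained activity (%) = 100 × (stored − blank) / (baseline − blank).

Dye reduction depends roughly on the number of surviving cells multiplied by the activity of each. Staining estimates only the first factor, so it cannot predict your signal.

Those factors diverge when lung slices spend weeks with TiProtec's iron chelators, deferoxamine and LK 614, and are rewarmed with them. At four weeks, expect about a tenth of fresh activity with chelators and about half without, despite similar staining. Your curves could have only a fifth of the available range.

It follows that you should omit both chelators and plan around half your blank-corrected fresh signal. The evidence is limited, so pilot both formulations within donors for 28 days. Rewarm for three hours at 37 °C in the storage solution, assay triplicate punches for two hours, and apply the formula before ranking any drugs.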